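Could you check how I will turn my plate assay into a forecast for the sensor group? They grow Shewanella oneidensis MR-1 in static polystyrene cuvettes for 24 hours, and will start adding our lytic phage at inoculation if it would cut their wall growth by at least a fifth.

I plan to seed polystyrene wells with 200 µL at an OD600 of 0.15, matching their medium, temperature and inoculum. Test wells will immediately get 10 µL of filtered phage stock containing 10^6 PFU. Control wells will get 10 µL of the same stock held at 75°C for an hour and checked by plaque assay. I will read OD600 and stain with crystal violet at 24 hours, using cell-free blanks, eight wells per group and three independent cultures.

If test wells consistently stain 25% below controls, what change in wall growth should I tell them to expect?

The sensor group will be choosing between adding phage stock and adding nothing, while your plate compares live stock with heated stock. Your 25% carries over only if wells given heated stock grow the same film as untouched wells. The plaque assay tells you the phage is dead, but it cannot tell you that.

Think about what else is in those 10 µL. A filtered lysate contains host DNA, proteins, membrane fragments and leftover medium. An hour at 75°C can aggregate proteins and inactivate nucleases and proteases, while leaving DNA available. Shewanella uses extracellular DNA to attach and build its film, and you are adding this mixture just as cells meet the plastic. The heated stock could therefore raise the control, although results on this effect differ between labs. DNA from a million burst phage particles is negligible, but material from the lysed hosts may not be.

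It would take very little to change the decision. If untreated wells stain at 100 and heated stock raises that to 110, your test wells sit at about 83, which misses their target. A rise of just 7% uses up your whole margin. If heated stock instead hinders attachment, you would be underselling the phage.

I am less worried about the rest. You have matched the medium, temperature, inoculum, material and timing, so any regrowth of resistant cells by 24 hours is already included. Blanks cover dye sticking to plastic, and independent cultures address a fluke, though they would faithfully repeat a biased control. Don't divide the stain by OD600, since the group cares about total wall growth. A cuvette does differ from a well in depth and oxygen supply, which could shift the size of the effect.

So I would not give them a number yet. A reduction is plausible, but I could not say with confidence that it reaches a fifth. Add a group that receives nothing, and run the comparison in their cuvettes with the phage dose scaled to volume. Report live stock against untreated, with the uncertainty across your three cultures, and recommend the phage if that reduction convincingly reaches 20%.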